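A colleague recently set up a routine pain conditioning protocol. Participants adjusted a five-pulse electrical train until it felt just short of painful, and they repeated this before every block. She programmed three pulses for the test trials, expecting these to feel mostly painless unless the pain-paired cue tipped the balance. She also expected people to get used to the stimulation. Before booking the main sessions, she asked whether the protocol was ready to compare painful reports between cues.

It needs a pilot under full test conditions first. A current that people choose themselves can hurt considerably more when the computer delivers it among painful trials. Both of her safety margins can be swallowed, leaving something like three quarters of tests painful, even with the safe cue. Control, predictability and sensitization are plausible causes, but their contributions are unknown.

She should calibrate with a neutral cue to −5 or lower, on a scale from −50 to +50 where zero is pain threshold. She should then mix three-pulse tests unpredictably with one-pulse and seven-pulse conditioning trials, calculate each cue's proportion of tests above zero, and average the two. The goal is about 50%. If it is higher, two pulses or a target of −10 are reasonable but untested remedies, requiring another pilot and confirmation that the long train remains painful.

Repeated adjustment will not rescue the design, because each round carries the same bias. Rising currents can look like habituation while pain actually increases, so she should track ratings by block too. Conditioning is then the within-person difference between cues at an identical stimulus.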